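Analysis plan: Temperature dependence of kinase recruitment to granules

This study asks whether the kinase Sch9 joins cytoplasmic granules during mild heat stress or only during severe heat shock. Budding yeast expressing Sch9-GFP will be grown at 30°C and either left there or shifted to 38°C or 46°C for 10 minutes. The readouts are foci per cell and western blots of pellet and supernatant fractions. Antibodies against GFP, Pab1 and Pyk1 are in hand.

Every condition will be fractionated both with and without prior crosslinking. Associations formed in mild heat can dissociate after lysis while those formed in severe heat persist, so native blots alone could present unequal stability as unequal recruitment. Pab1 can pellet even when another protein has been lost, and will not count as evidence that Sch9 was retained.

1. Immediately after treatment, we will divide all three cultures in two and fix an aliquot of each for imaging.
2. Native halves will be harvested at once. The others will receive 1% formaldehyde (about 0.7 ml of 37% stock per 25 ml), stand in ice water for 1 hour, and be quenched with 0.1 M glycine, harvested and washed.
3. Cells will be broken with glass beads at 4°C in 50 mM Tris-HCl pH 7.6, 50 mM NaCl, 5 mM MgCl2, 0.1% NP-40, 1 mM β-mercaptoethanol and EDTA-free protease inhibitors.
4. Lysates will be cleared at 2,000 × g, sampled for total protein, and separated at 10,000 × g. Each spin will last 10 minutes at 4°C.
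5. Totals, pellets and supernatants will be heated in sample buffer at 95°C for 20 minutes and blotted.
6. Enrichment will be the stressed pellet-to-supernatant ratio divided by the 30°C ratio from the same preparation method.

Native enrichment will indicate stable association. Foci accompanied by enrichment only after fixation will suggest labile association. A negative native result alone will never be scored as absence.

If Pyk1 pellets, we will reduce fixation and look for unbroken cells. Separate cultures given 100 µg/ml cycloheximide 10 minutes before heating will test dependence on polysome disassembly. Granule identity will require marker colocalization at each temperature.

Recovery by crosslinking has limited support, and lability is an unproven explanation for it. We will treat the fixation conditions as provisional and check the blots against foci counts.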